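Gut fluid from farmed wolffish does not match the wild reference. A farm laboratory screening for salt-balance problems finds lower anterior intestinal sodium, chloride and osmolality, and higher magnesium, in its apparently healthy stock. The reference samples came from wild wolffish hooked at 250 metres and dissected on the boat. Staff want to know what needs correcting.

Treating freshly caught fish as normal is customary, but their ascent probably forces seawater into the intestine, even in species without swim bladders. That adds NaCl and dilutes magnesium, so the reference itself may be wrong.

Rebuild it before changing husbandry. Keep surviving wild fish quietly in aerated seawater at their habitat temperature. Sample at intervals from about nine days until readings stabilise, always after at least four days without food or handling. Confirm that gut osmolality nearly matches plasma, and retain the boat samples only as a post-capture comparison.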